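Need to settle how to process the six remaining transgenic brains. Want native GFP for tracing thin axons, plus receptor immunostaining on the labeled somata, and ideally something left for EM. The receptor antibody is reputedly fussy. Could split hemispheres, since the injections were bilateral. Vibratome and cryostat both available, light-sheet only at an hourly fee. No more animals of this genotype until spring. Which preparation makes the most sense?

I'd perfuse with fresh 4% paraformaldehyde and use the vibratome, which preserves GFP and ultrastructure. Skip light-sheet, since clearing compromises EM and complicates staining. Process one brain first, then split the hemispheres:

- For fluorescence, postfix for 2 hours and cut serial 50 to 70 µm sections. Stain floating, with a far-red secondary.
- For EM, immediately postfix small target blocks overnight in 2% paraformaldehyde and 2.5% glutaraldehyde, without freezing or detergent. If you need to identify GFP axons by immuno-EM, use only 0.1% glutaraldehyde with 4% paraformaldehyde.

Before perfusing any, test the receptor antibody on wild-type tissue, varying fixation and retrieval. If it needs heat or pepsin, image native GFP first, then recover it with anti-GFP. Check whether your axons cross the midline before splitting.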